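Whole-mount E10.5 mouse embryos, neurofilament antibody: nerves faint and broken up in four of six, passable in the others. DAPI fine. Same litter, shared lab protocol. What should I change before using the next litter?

My first change would be stronger permeabilization and longer antibody incubations. Patchy nerves in some littermates suggest uneven antibody access, and DAPI is small enough to get in regardless.

1. Improve penetration by removing all membranes and pricking the hindbrain roof. After fixation, dehydrate and leave overnight in Dent's solution (4:1 methanol to DMSO). Rehydrate, block with 5% serum and 0.5 to 1% Triton, then allow three days in primary and one or two in secondary at 4 °C, washing for most of a day after each.
2. Standardize fixation, because embryos left waiting can develop beaded axons. Dissect in cold PBS and move each straight into fresh 4% PFA for 2 to 4 hours at 4 °C.
3. Prevent crowding by rocking one or two embryos per 2 ml tube in about 1 ml of antibody.

Before using the new litter, look through your existing stacks. Good superficial nerves that fade with depth point to penetration, whereas beading right at the surface suggests tissue damage or poor fixation. Clear one poor embryo in BABB after full dehydration, since opacity alone can make nerves seem interrupted, and restain another for longer. If neither improves, test a fresh antibody aliquot on cryosections.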